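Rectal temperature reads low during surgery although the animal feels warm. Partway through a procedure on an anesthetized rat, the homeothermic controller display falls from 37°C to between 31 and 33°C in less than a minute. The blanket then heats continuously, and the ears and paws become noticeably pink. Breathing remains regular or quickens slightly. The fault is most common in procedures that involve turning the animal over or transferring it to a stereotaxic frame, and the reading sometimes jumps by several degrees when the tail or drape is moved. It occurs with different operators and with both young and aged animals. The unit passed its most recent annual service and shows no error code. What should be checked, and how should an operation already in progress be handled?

The rectal probe has most likely slipped out or is sitting too shallow. A rat cannot cool by 4 to 6°C in a minute, and pink extremities with faster breathing suggest that the blanket is now overheating it.

Switch off the heat, reinsert the lubricated probe to the usual depth, about 4 to 6 cm in an adult rat, and confirm with a second thermometer. Above about 38.5°C, remove the drape and insulate the animal from the blanket, avoiding ice. Check anesthetic depth, give warm saline at about 10 mL/kg subcutaneously, and resume feedback heating near 37°C. Surgery can continue once the animal is stable, but a temperature above 40°C or a skin burn warrants veterinary advice. Record the peak and duration, since hyperthermia worsens brain injury and may justify exclusion.

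If the reading still jumps with the probe seated, suspect a loose plug or broken lead, which an annual service can miss. Hold the tip in 37°C water and flex the cable, replacing the probe if the display jumps. Without a spare, finish on a 37°C circulating water pad with manual readings every five minutes.

To prevent recurrence, mark the insertion depth, tape the lead to the tail base with some slack, and check the mark after every move.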